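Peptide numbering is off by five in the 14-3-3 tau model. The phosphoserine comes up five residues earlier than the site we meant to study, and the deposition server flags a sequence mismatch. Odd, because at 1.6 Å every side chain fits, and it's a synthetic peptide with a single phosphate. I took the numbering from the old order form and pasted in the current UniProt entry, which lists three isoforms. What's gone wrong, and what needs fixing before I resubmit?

Most likely the model is right, and the order form and UniProt entry use different numbering, because of an alternative isoform or a revised sequence. With every side chain fitting at 1.6 Å, a register error is very unlikely, but do confirm that the peptide ordered covers the site you intended.

1. Search for the exact peptide sequence from the synthesis certificate in all three isoforms, and note the phosphoserine position in each. If one gives your intended number and the canonical sequence gives five less, you have the explanation.

2. If none does, check the entry's sequence history and the paper that defined the site. Numbering taken from another species, a processed protein or a tagged construct can also give a constant offset.

3. Check the accession. If you mean the 14-3-3 tau (theta) isoform bound to another protein's peptide, three isoforms is plausible. If the peptide comes from human microtubule-associated tau, that entry is P10636 and lists more than three. Its sites conventionally follow the 441-residue isoform, P10636-8.

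4. Compare the residues flanking your phosphoserine with those around the published site. If they match, only the label differs. If they belong to a different serine five residues upstream, the wrong peptide was made, and you must either report that site or order the intended one.

5. Assuming they match, choose one reference isoform and renumber the peptide chain in Coot or with pdbset if needed. Keep the phosphoserine as SEP, update any link records and TLS selections, then run a short refinement and revalidate.

6. Enter only the synthesized peptide as that chain's sample sequence, including disordered residues and any terminal caps. Give the isoform accession and residue range as the database reference. Pasting the wrong sequence here could itself cause the mismatch flag.

Author numbering may differ from UniProt's, so you can keep the familiar site number. Just tell the annotator and state the correspondence in the paper.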